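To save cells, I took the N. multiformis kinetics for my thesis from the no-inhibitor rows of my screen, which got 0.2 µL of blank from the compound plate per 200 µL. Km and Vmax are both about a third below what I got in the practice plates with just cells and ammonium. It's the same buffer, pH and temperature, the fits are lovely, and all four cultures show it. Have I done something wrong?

Probably only in treating those rows as untreated. If the blank is DMSO, they contained 0.1%, about 14 mM, which can lower both Km and Vmax in N. multiformis even when growth is normal. This looks like uncompetitive inhibition, which would still fit beautifully.

The effect varies between labs, so check it rather than applying a correction factor. Confirm what the blank is, then split each of about four cultures and run saturating ammonium curves side by side with nothing added, fresh solvent at 0.1%, and the blank. Compare Km and Vmax separately, since their ratio can hide the effect. If both additions lower the values, it's the solvent, and if only the blank does, suspect contamination. If neither does, look at screen handling, especially sealing and waiting time.

For the thesis, use solvent-free kinetics from at least three cultures, which your practice plates may already provide, and label the screen values as vehicle controls. They remain the right reference for your inhibitors.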